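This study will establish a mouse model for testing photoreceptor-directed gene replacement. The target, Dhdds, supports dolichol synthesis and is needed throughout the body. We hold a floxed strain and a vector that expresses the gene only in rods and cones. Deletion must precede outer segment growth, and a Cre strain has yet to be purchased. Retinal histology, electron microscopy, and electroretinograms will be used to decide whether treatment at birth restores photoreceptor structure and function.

**Model selection.** The efficacy analysis will use animals made with the 219-kb BAC-Crx-Cre, with its identity confirmed by the supplier. Accepting any line called Crx-Cre could make a working vector appear ineffective. The 12-kb promoter line additionally deletes in retinal pigment epithelium (RPE) and brain, where our vector cannot restore expression. With an essential gene, that line can cause whorls, stunting, and early death. Baseline electroretinograms would not reveal the mistake, as both models could respond poorly.

**Qualification.** A tdTomato reporter cross must show recombination in photoreceptors and none detectable in RPE. We will also score bipolar cells, since uncorrected deletion there could limit b-wave recovery. Protein loss will be judged in tissue sections, because inner retinal protein can dominate an immunoblot.

**Groups.** Cre-positive flox/+ by flox/flox matings should yield 25% knockouts and 25% Cre-negative flox/flox controls, assuming no linkage. Knockouts will be randomized to vector or vehicle. Some will remain uninjected so that injection damage cannot be confused with the model's phenotype.

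**Measurements.** Masked observers will follow this schedule.

1. On postnatal day 9, they will grade lamination and examine basal bodies, connecting cilia, and emerging discs by electron microscopy.
2. Around day 15, they will measure a-wave and b-wave amplitudes.
3. Around day 17, they will count photoreceptor rows, since later loss could obscure developmental rescue.
4. Through day 21, they will log weight and dental alignment in the remaining animals.

**Decision rules.** Benefit will be estimated as the vector group's mean minus the vehicle group's mean, with a confidence interval and the mouse as the unit. Whorls, poor growth, or malocclusion in uninjected knockouts will trigger a search for deletion outside the neural retina before efficacy is interpreted.

**Uncertainty.** The preference for this driver derives from a single gene pair, and the RPE's role in whorls remains unproven. We will therefore verify preserved lamination and growth in our first litters before dosing begins.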